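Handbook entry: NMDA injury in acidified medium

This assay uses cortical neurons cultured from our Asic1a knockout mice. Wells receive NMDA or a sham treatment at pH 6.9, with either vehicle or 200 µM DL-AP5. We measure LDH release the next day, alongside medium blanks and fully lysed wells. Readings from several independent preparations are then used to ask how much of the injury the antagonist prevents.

1. Check the genotype against the culture record, because it decides which controls are needed. At about pH 6.6–7.2, the L-isomer in DL-AP5 potentiates acid-sensing ion channel 1a (ASIC1a), as do NMDA and glutamate. Wild-type cultures would therefore need pure D-AP5 and a comparison with and without ASIC1a inhibition. These neurons lack the channel, so keep the DL-AP5 data and use the standard analysis.

2. Confirm that pH was matched after the drugs were added. Protons inhibit NMDA receptors, so unequal acidity would change the strength of the insult.

3. Subtract the medium blank from every reading, and check that the lysed wells fall within the assay's linear range. Background signal or a saturated maximum would distort the scale.

4. Calculate percentage injury as 100 × (sample − sham)/(lysed − sham), using the vehicle sham wells from the same plate. Those wells experienced the same acidity and handling, so this isolates the injury added by treatment.

5. Compare the sham wells with and without DL-AP5. This shows whether the drug or its solvent changes baseline survival, which could otherwise be mistaken for an effect on the insult.

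6. Calculate percentage protection as 100 × (1 − injury with DL-AP5/injury with vehicle). Do this only when NMDA produced clear injury, because a small denominator makes the ratio unstable.

7. Average replicate wells within each preparation, then report the mean and confidence interval across preparations. Wells from one dissection are not independent samples.

8. Read protection as evidence of NMDA receptor involvement. If it is incomplete, check the antagonist dose against the NMDA dose, since the two compete for the same site. State the genotype and pH in the report so that readers know where the conclusion applies. No repeat with separate isomers is needed.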